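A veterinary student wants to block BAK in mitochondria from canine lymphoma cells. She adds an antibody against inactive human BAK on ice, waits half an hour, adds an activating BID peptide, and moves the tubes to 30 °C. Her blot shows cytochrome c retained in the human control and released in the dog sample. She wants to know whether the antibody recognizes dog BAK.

Question 1: Does her blot rule out recognition?

No. Dog BAK might bind too slowly on ice, even though human BAK binds adequately there.

Question 2: Why might the final incubation fail to compensate?

The peptide is already present, so activation can destroy the epitope and cause irreversible release before the antibody binds.

Question 3: What should she change?

She should pre-incubate both species with antibody for 30 minutes at 30 °C before adding peptide, alongside iced samples and warmed peptide-free controls. Only then should she judge reactivity, confirming binding by native gel shift.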